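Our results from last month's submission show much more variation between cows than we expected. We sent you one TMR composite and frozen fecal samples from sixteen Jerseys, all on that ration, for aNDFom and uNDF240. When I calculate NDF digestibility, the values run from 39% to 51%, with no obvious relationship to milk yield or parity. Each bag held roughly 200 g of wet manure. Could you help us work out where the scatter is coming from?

Our best bet is fecal sampling, particularly if each bag came from a single grab. Your range suggests an SD of about 3.5 points, which grab-to-grab variation, real cow differences and assay error can readily produce together. The 200 g is enough material, and an error in the shared TMR composite would mainly shift all the cows together.

We would consider these sources, in order:

- Fecal composition changes through the day, so one grab represents a cow poorly. Plot digestibility against hours since feeding and collection day. On a dry TMR fed once each morning, values tend to run low in the first four hours and high at 10 to 12 hours, though your herd's pattern may differ. Mixed collection times could explain a few points of your spread, but hardly all twelve. Next time, take eight grabs per cow at nine-hour intervals over three days, combine equal amounts, mix thoroughly and send about 500 g frozen.
- Subsampling or assay error at our end could contribute. A 3% relative error in fecal uNDF240 moves digestibility by about 1.6 points, so it is worth running these in duplicate.
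- The cows may have sorted the ration or differed in intake. Compare TMR and refusals with a Penn State separator, and check individual intakes if you have them. If sorting is evident, shorten the long forage or moisten a dry mix, and send refusals too.

Please also check that you used NDF digestibility = 100 × [1 − (TMR uNDF240 ÷ fecal uNDF240) × (fecal aNDFom ÷ TMR aNDFom)], with every value as a percentage of dry matter and each cow's own fecal aNDFom.

The quickest test is to rerun the three highest and three lowest cows in duplicate in one batch. Send us those IDs and collection times soon, so we can check whether we still hold enough material. If the values converge, the problem is analytical. If they hold, the differences are in the bags, and you should resample those cows around the clock. Differences that persist after that probably reflect real digestion or sorting.

Meanwhile, your group mean is still useful, with sampling uncertainty of roughly two points either way, apart from any TMR or time-of-day bias. We wouldn't rank individual cows on these results.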